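A hasty reader would conclude that the protein TDP43 must form droplets to splice RNA, since replacing the aromatic residues in its disordered segments impairs both. But two of those residues, both tryptophans, assist splicing independently. Replace only the phenylalanines, and droplets disappear while splicing largely continues.

The error is general. Functions are built from overlapping parts, so an alteration aimed at one may be charged with the loss of several.

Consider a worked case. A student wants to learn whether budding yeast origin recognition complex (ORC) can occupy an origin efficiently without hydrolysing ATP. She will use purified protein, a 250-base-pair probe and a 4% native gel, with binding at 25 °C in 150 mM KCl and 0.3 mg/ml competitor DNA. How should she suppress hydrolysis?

She too must separate two functions housed in one assembly. The customary choice, the arginine-finger mutant Orc4-R267A, corresponds to the broad aromatic replacement. Hydrolysis is the target, as droplets were, and DNA binding suffers alongside it, as splicing did. Her faint band would suggest a requirement for hydrolysis that is really a defect of the mutant.

Being a single substitution does not make R267A selective. It appears normal in low-salt footprinting, yet in her assay it binds equally poorly with or without ATP, while wild type gains about sevenfold. She should leave the protein unaltered and supply ATPγS. Three wild-type reactions belong on one gel: ATP, ATPγS, and no nucleotide after apyrase pretreatment. Setting the first to 1, she should expect about 1 for the second and 0.15 for the third. A probe with a disrupted ORC site will check specificity.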